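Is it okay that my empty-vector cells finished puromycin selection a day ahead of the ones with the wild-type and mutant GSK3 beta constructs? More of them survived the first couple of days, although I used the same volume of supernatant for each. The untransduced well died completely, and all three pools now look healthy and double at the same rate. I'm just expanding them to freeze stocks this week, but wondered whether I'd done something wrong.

Yes, that's normal, and nothing suggests you did anything wrong. Empty vectors are smaller and usually package at higher titer, so the same volume transduces more cells and the pool recovers sooner. Your dead untransduced well shows that selection worked, and equal doubling rates are reassuring.

Go ahead and freeze several early-passage vials per pool, at about a million cells each in medium with serum and 10% DMSO. Save a pellet of each as you do, so you can blot for GSK3 beta and confirm that wild type and mutant are expressed at similar levels before your first experiment.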